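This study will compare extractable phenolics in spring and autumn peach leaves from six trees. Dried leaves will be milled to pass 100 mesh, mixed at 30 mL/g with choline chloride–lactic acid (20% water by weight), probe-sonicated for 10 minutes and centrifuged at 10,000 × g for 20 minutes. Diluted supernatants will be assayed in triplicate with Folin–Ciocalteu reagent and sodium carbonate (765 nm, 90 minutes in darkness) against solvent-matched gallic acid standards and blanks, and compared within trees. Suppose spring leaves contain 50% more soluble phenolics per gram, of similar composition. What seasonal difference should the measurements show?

The solvent deserves a look first, because lactic acid consumes the carbonate needed for colour development, and choline can form precipitates with the Folin reagent. However, leaf extracts at 30 mL/g will probably need diluting by roughly tens of times to reach the standard range, leaving carbonate in ample excess in a usual recipe. Your matched standards and blanks cover the remaining solvent effect. Use the same dilution for both seasons and make sure that the final mixtures are clear.

Folin reagent also responds to ascorbate and other reductants. A constant background equal to a tenth of the autumn phenolic signal would only reduce a 50% difference to about 45%, and phenolics should dominate in dried peach leaves.

Tougher autumn leaves might extract less completely, but fine milling, sonication and generous solvent leave little room for a large seasonal difference in recovery. Similar phenolic composition also means similar colour yield.

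You should therefore see about 50% more gallic acid equivalents per gram of dry leaf in spring, giving a within-tree spring-to-autumn ratio near 1.5, or equivalently autumn values about a third lower.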